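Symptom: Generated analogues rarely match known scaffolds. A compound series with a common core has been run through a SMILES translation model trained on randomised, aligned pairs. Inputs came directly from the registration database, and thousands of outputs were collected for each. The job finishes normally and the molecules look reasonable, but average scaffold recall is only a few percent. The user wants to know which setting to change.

The telling detail is that nobody chose where the input strings begin. Database SMILES frequently open on a peripheral group. These models apparently keep early tokens and revise late ones, so the budget may be going on molecules that retain a substituent and lose the core.

The main fix is to reorder the inputs. Locate the core by substructure matching, shuffle each molecule repeatedly with RenumberAtoms, and write it using canonical=False. Use _smilesAtomOutputOrder to pick one string in which the core atoms precede all others, or come as close to that as branching permits. Setting a root atom alone does not guarantee this. With sampling, a severalfold improvement is possible.

If the core must stay unchanged and the decoder is accessible, also preload the opening core tokens, checking that all intended substituents remain free to vary. Expect a smaller gain from this. Keep drawing thousands of samples, starting at temperature 1.2.

This remedy has had little validation. Verify on a handful of compounds that both core retention and recall improve before repeating the whole job.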